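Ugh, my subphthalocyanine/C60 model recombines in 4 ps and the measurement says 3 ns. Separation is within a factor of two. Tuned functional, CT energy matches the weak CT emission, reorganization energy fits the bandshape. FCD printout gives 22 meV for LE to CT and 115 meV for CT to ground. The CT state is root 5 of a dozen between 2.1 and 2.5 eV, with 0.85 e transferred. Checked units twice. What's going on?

My bet is the 115 meV coupling. Your rate is 750 times too fast, which would need about 4 meV with everything else unchanged, and that coupling is the main input you haven't checked against experiment. With a dozen roots within 0.4 eV, root 5 probably contains some local excitation, so two-state FCD may not give clean diabatic states even with 0.85 e transferred. Being far above the ground state is no protection. FCD multiplies the transition charge difference by the energy gap, so a small error can inflate the recombination coupling tenfold or more while separation stays about right. This may not hold for every complex, so test it on yours.

Rerun it with multistate FCD or Boys diabatization, including the ground state, the local states on both fragments (bright ones too) and all three CT states from the nearly degenerate C60 LUMOs. Rediagonalize within the local and CT blocks, and add roots until the coupling settles. A large drop in the 115 meV with a much smaller change either way in the 22 meV would confirm it.

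The quickest independent check is your CT emission. Get the radiative rate from its quantum yield and lifetime, convert that to a transition dipole, and apply Mulliken–Hush. For a dipole change of 30 D, 115 meV implies roughly 1.5 to 2 D, whereas 4 meV implies about 0.06 D. Intensity borrowed from the subphthalocyanine can inflate this estimate through the same mixing, but it's a reasonable fallback if the diabatization won't settle.

Next, you may have the wrong state or geometry. Recombination starts from the relaxed, lowest CT state, so optimize that, following its character rather than its root number, and recompute the coupling for a few conformers. An overly close contact can greatly exaggerate it.

If both the multistate calculation and emission support a large coupling, examine the Franck–Condon factor. The bandshape barely constrains the far tail that controls inverted-region recombination, so vary the split between solvent and vibrational reorganization. Also check that the CT emission itself decays in 3 ns, since transient absorption could be following a longer-lived triplet or another conformer.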